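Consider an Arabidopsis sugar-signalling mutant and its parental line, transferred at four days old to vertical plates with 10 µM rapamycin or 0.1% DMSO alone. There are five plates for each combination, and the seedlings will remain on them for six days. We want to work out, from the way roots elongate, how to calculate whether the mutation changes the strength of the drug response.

Mark the root tips at transfer and every 24 hours, so that each day's growth can be divided by that line's solvent growth on the same day. The reason follows from how length builds up.

Suppose a control root adds g per day, and the drug removes a fraction f of this for k days. After six days, the control has gained 6g and the treated root 6g − kfg. Apparent inhibition is therefore fk/6. With rapamycin on agar, k can be just 1 or 2, possibly because the compound precipitates. For k = 2, both inhibition and the gap between lines shrink to a third.

The daily ratio, R = mean treated increment / mean control increment, avoids this dilution. It equals 1 − f while the drug acts and 1 afterwards.

Plot R, select one window of active inhibition for both lines, and test line by treatment on log growth there, allowing for plate. Report recovery time separately. Little evidence establishes k across conditions, so estimate it in a pilot. If inhibition is steady throughout, k = 6 and the total gives f directly.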